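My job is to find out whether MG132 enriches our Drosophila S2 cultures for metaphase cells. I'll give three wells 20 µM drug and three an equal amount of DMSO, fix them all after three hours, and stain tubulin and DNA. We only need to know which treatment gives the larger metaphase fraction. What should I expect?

Solvent effects are the obvious worry, but the matched DMSO wells cover those.

I am also scoring just once, and a slow response looks absent if the cutoff comes before it develops. MG132 takes about 30–60 minutes in S2 cells, probably because it enters slowly. That defeats attempts to trap anaphase by dosing at onset, since the cell exits first.

Some of my cells will escape in the same way. However, three hours leaves about two in which cells reaching metaphase are held, while controls keep passing through. Early escapes can shrink the excess but can't reverse it, and I only need its direction. I expect more metaphases with drug, so I'll dose as written, fix at three hours, and compare the fractions.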